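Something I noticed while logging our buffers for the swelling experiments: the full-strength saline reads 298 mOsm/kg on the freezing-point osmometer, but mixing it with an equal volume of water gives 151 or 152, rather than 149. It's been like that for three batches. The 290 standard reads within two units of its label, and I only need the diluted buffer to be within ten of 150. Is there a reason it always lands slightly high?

Yes, and nothing is wrong with your buffer. Salt solutions aren't quite ideal, so halving the concentration leaves slightly more than half the osmolality.

The ions attract one another, which makes each contribute a little less than an independent particle would. Dilution weakens those interactions. For NaCl, the correction factor, called the osmotic coefficient, rises from roughly 0.93 at full strength to 0.94 at half strength. That extra 1% takes your expected 149 to about 151, and it will happen in every batch.

The remaining unit or so is within the usual repeatability of a freezing-point osmometer, typically about 2 mOsm/kg. A small calibration offset could also contribute, since a good reading at 290 doesn't guarantee the same accuracy at 150, but it isn't worth chasing with your tolerance.

I'd use all three batches and keep the 1:1 recipe. Even for a cell behaving as a perfect osmometer, using 152 instead of 149 changes the final volume by only about 2% at most.

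For future batches, a few habits will keep things consistent:

- Log the measured value and use it when calculating the size of the osmotic step. Put "expect 150 to 153" on the recipe so that nobody tries to correct it.
- Keep bottles and standards tightly capped, and measure samples promptly, because evaporation pushes small volumes upwards.
- Clean the probe as the manual directs between samples, particularly when going from full strength to half strength, since carryover also reads high.

If a batch ever comes out above about 156 or below 146, repeat the reading with a fresh aliquot. If it is still off, run your dilution water, which should read close to zero, and a low standard such as 100 mOsm/kg. If both are fine, remake the dilution, weighing the two parts to rule out a volume error.

You'll see the same effect if you try stronger shocks: quarter-strength saline should read around 76 or 77 rather than 74.5.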